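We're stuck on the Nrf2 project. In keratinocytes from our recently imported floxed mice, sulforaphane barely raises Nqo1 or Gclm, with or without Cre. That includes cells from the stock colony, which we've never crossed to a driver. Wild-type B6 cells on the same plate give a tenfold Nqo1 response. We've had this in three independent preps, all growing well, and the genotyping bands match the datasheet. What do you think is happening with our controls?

Your floxed controls are probably already Nrf2-deficient. The B6 response clears the sulforaphane and assay, and the stock colony result rules out Cre from your own crosses.

My first suspect is a retained selection cassette or knockout-first gene trap that suppresses Nfe2l2. Next is an allele that arrived already deleted, after Cre exposure in the source colony, followed by a loxP insertion or targeting error that damages the gene, for example at a splice site. Matching bands don't exclude these, because routine genotyping often examines only one junction and says nothing about expression.

Confirm the exact allele with the supplier, then PCR stock DNA for neo, lacZ, the floxed exon and the recombined product. Alongside that, compare stock and B6 cells by RT-qPCR within the floxed exon, and blot for Nrf2 after four hours of 10 µM MG132. It runs at about 100 kDa.

An FRT-flanked cassette can be removed with a Flp deleter cross, whereas a deleted or damaged allele means fresh stock or an independent line. Sequence the insertion junctions before that cross, since removing the cassette won't necessarily repair a damaged splice site. If the PCRs look right but Nrf2 is low, sequence the locus and check splicing by RT-PCR. If Nrf2 is normal, test wild-type littermates from a het intercross for a strain background effect.

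Pause the Cre comparisons until the floxed cells induce properly. Nrf2 siRNA or CRISPR in B6 keratinocytes can keep the project moving.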